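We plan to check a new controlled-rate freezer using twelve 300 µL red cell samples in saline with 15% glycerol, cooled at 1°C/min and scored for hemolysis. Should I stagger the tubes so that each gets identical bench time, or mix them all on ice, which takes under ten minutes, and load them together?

Best answer: Mixing on ice gives cells only brief, cold contact with their medium before freezing. That matters when an ingredient needs warmth and time to be useful, because it can then do damage instead. The ice recrystallization inhibitor β-PMP-Glc behaves this way, for unknown reasons. At 110 mM it helps red cells after 5–10 minutes at room temperature, but after cold mixing leaves them 10–20 points below glycerol alone.

Your medium, however, contains no such inhibitor. Glycerol is the only protectant, and it gives much the same recovery whether those minutes are warm, cold or skipped. Mix all twelve on ice, load them together, and expect roughly 30–40% intact cells if you cool to −40 or −50°C before transfer to −80°C.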